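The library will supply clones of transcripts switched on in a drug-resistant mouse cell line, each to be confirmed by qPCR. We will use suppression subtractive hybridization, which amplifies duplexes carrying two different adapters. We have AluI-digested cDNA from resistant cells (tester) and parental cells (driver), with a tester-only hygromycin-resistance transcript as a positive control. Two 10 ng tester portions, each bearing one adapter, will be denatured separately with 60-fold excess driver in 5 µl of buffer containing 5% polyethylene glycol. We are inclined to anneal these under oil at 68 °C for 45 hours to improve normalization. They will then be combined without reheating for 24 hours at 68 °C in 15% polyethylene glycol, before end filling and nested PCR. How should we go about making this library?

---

Your 600 ng of driver and 10 ng of tester in 5 µl correspond to roughly 600 nM and 10 nM of 300-base-pair fragments. Assuming the usual high-salt buffer, strands pair at a few million per molar per second. Over 45 hours, or 160,000 seconds, a sequence therefore becomes mostly double-stranded if it starts above about 2 pM.

The obvious worry is that such a long incubation could exhaust the single strands needed to form two-adapter duplexes. However, a tester-only fragment at one part in 100,000 starts at 0.1 pM and stays about 95% single-stranded. One at one part in 100 starts at 100 pM and falls to about 2 pM. A thousandfold spread shrinks to twentyfold, with rare targets almost untouched. Meanwhile, a rare shared fragment meets 6 pM of driver and is about three-quarters removed, compared with only a third after eight hours. The extra time helps you.

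Combining the portions without fresh driver might seem to invite background, but shared tester and driver strands are consumed in proportion, so the sixtyfold excess persists. Well-subtracted fragments end up about sixtyfold below tester-only ones in each portion, and forming a two-adapter duplex squares that advantage. Mixing halves each adapter's concentration, but 15% polyethylene glycol should speed pairing enough to compensate over 24 hours. Some rare shared fragments will slip through, and your qPCR will identify them.

Heat damage also looks tolerable. At around one depurination per hundred million purines per second, a strand with 150 purines collects about 0.4 lesions in 69 hours. Roughly two-thirds remain intact, and even a rare target starts with some 300,000 copies, leaving thousands of amplifiable duplexes.

I am fairly confident that none of these risks will spoil the library, although the rates could be off severalfold. Go ahead as planned, with the 45-hour first annealing under oil and the 24-hour second annealing without reheating, followed by end filling, nested PCR, cloning and qPCR confirmation.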